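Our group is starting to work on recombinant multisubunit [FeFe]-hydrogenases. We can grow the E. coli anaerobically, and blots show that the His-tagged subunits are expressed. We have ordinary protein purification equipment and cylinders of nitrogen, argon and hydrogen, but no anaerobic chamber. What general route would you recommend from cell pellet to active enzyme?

Make sonication in a protective buffer your default. Sealed detergent lysis looks safer, yet it can yield purified complex with tens of times less activity. Fear of air is a poor reason to choose it, because nitrogen-saturated buffers and argon flushing of pellets, suspensions and extracts can be enough.

Prepare 50 mM Tris-HCl, pH 7.5, with 150 mM NaCl, 25 mM imidazole, 1 mM dithiothreitol, lysozyme and DNase I. Include 2 mM flavin mononucleotide for flavin-containing complexes. Allow 10 mL per litre of culture. With the probe submerged, alternate 5-second bursts and rests at roughly 20% amplitude, staying under 10 °C. A 50 mL suspension takes around 20 minutes of bursts. Centrifuge sealed at 20,000 × g for 20 minutes at 4 °C, then go straight to nickel resin.

Judge success by hydrogen-dependent benzyl viologen reduction per milligram, before and after the column. For each new enzyme, check resin tolerance and compare buffers with and without fresh dithionite.

Support for this default is narrow, and some hydrogenases tolerate detergent. Splitting a pellet between both methods, with identical additives, will show whether yours does.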